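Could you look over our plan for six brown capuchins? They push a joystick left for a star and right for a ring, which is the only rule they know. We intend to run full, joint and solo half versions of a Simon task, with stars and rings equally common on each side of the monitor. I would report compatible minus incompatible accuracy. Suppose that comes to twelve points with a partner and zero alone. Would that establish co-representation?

No, because that zero is what you get from a monkey that never holds still. Capuchins trained only on two choices respond on nearly every solo trial, scoring 50% in both compatibility conditions. After learning go/no-go, they show the effect by themselves.

Labs differ in what they find, so list each monkey's absolute accuracy and its go and no-go response rates. A clear excess of go responses lets you estimate the solo effect as it stands. I expect both rates near 100%, which calls for this plan.

Give 20 forced trials with central shapes, then 40-trial blocks. Pay one pellet for correct pushing or withholding, and impose 5 s timeouts for errors. Raise the window stepwise from 1 s to 5 s, moving on after two consecutive blocks at 80% or better. Retest with 40 lateral trials rewarding withholding and 40 not rewarding it, varying the order.

Confirm that withholding falls mainly on no-go trials, fit a binomial mixed model of accuracy with monkey as a random effect, and use this retest as your solo control.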